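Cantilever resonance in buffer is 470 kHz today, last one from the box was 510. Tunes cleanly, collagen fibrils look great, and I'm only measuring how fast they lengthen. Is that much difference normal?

Yes, that's normal. The difference is about 8%, well within the usual spread for cantilevers from one box. Small variations in thickness and length shift the resonance, and the peak in buffer is broad anyway. With a clean tune and good images, there's no reason to change it.

Drive it at today's peak and set the free amplitude and setpoint as usual. The slightly lower frequency won't affect your elongation rates, which depend on lateral calibration and frame timing, so you can compare them directly with the last session's. Note the frequency in your log and carry on recording.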